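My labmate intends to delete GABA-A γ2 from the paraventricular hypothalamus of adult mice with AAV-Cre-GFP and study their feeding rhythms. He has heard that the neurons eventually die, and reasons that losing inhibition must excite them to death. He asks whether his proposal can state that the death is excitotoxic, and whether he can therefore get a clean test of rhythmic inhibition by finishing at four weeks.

He should do neither. The deletion does cause apoptosis by eight weeks and visible tissue loss by twelve, but excitotoxicity is only a likely explanation. Loss of synaptic or trophic support could also be responsible, and NaChBac increases firing here without raising cleaved caspase-3. Death might also begin before four weeks. He should write that γ2 loss causes delayed death, possibly through overexcitation. For the rhythm question, he should substitute constitutive Rosa26 γ2 in adults, confirm steady, near-native protein, and check caspase-3 and neuron counts against injected controls at recording and at the endpoint.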